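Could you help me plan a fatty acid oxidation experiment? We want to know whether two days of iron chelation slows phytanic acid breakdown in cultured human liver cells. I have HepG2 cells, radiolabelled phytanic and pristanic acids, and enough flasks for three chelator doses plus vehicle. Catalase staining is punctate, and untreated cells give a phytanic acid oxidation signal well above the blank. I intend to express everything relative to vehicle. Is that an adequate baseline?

Yes, vehicle-treated cells are the right baseline. The untreated rate becomes misleading in IHH, the hepatocyte line immortalized with SV40 large T antigen. That line lacks PEX7 and cannot import phytanoyl-CoA hydroxylase into peroxisomes, so α-oxidation is already very low despite punctate catalase. You are using HepG2, which imports the enzyme and suits this assay, so go ahead as planned.

1. Seed all flasks at the same density, and keep the solvent concentration equal across doses.
2. After treatment, incubate parallel flasks with labelled phytanic acid for α-oxidation or pristanic acid for β-oxidation. Include cell-free blanks, and stay within the time over which product accumulates linearly.
3. Subtract the blank, convert counts to pmol using the substrate's specific activity, and divide by hours and mg protein.
4. Divide each treated rate by the vehicle rate from the same day, and repeat with independent cultures.

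Check viability at every dose. If phytanic acid oxidation falls while viability and pristanic acid oxidation hold steady, you can read that as a preferential effect on α-oxidation.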